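Dear student,

When a mutant stops working, how do you know which loss mattered? The gene regulator YAP is often mutated to detach it from its partner TEAD. That change also loosens its hold on another partner, SRF, so responses can vanish that never needed TEAD. An alteration can reach further than its label says.

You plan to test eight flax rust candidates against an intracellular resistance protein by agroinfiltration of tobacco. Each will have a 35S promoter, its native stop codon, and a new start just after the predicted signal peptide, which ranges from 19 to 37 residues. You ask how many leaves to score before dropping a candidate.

Your deletion, like that mutation, is aimed at one function, secretion. Where the prediction is long, it may also take residues needed for stability or recognition, your equivalent of SRF binding. A real match would then look negative on every leaf.

Cutting at a distant predicted site can abolish a response that just four more residues preserve. Yet other effectors fail at full length, so settle the constructs before the replicates. Clone each complete spliced coding sequence and make both forms. Where two predictors disagree or the peptide exceeds about 30 residues, add shorter deletions, such as 20, 26 and 32 for your longest. Replicate that panel in one vector, with and without the resistance gene, beside a known pair, and drop no candidate on a single construct.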